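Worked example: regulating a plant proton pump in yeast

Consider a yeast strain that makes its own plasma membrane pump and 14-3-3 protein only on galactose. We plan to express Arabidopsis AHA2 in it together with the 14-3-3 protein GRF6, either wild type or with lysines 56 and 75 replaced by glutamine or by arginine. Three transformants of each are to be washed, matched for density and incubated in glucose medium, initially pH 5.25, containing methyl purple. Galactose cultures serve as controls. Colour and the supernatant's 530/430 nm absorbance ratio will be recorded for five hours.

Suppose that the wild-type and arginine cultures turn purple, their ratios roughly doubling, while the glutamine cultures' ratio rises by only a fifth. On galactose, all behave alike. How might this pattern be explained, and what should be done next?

Methyl purple turns purple as the pH falls towards about 4.8, so a rising ratio reports acidification. Glucose represses the yeast's own pump and 14-3-3 genes. Leftover yeast pump and metabolic acids may contribute background, but all strains share these, so the difference points to GRF6.

A 14-3-3 protein activates AHA2 by binding its phosphorylated, autoinhibitory tail. Arginine retains lysine's positive charge, whereas glutamine removes it, roughly mimicking acetylation. The pattern therefore suggests that charge at one or both positions is needed. However, a glutamine mutant that accumulated poorly would look the same, and the galactose controls cannot distinguish this because the native proteins are present.

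The likeliest explanation is that neutralizing these lysines weakens GRF6 binding and hence AHA2 activation, which is consistent with regulation by acetylation but does not demonstrate it. Next, immunoblot GRF6 and AHA2 in the glucose cultures and compare binding by co-immunoprecipitation. Equal amounts with weaker binding would support this explanation, and single substitutions would then identify which lysine matters.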